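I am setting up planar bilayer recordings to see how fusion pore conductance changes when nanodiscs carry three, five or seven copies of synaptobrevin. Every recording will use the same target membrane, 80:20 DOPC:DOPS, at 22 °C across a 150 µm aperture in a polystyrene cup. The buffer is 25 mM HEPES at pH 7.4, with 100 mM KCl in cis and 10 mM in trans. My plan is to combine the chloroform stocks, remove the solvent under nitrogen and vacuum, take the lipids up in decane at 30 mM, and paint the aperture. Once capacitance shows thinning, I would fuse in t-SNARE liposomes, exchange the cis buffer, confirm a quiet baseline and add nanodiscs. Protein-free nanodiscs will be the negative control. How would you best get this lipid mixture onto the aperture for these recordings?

Painting needs lipids that stay dissolved in the solvent and form a fluid bilayer at the working temperature. Both of yours have two oleoyl chains and melt well below 0 °C, so at 22 °C you have no gel phase to contend with and no reason to warm anything. DOPS is charged and less comfortable in dry hydrocarbon on its own, but at one part in five with DOPC it should disperse well. Your 30 mM comes to about 24 mg/mL, an ordinary painting concentration for a 150 µm hole.

Chloroform would attack the polystyrene and destabilise the film, but nitrogen followed by vacuum takes care of that, and mixing the stocks first gives you a uniform composition. The low salt on the trans side screens the DOPS charge less effectively, though at this mole fraction it should not prevent a stable membrane. Your capacitance check and quiet baseline will show whether each one has thinned and survived the buffer exchange.

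The more serious question is whether retained decane matters. It leaves a painted bilayer somewhat thicker and softer than a solvent-free one, which could influence the size and lifetime of a fusion pore. However, you are comparing three, five and seven copies of synaptobrevin in the same target membrane, so that influence is present in every group. It limits how literally you can carry the absolute conductances over to cells, without undermining the comparison. Folding monolayers would reduce the solvent, but would mean establishing another technique and could make liposome incorporation harder. Nothing in your question calls for that cost, and the protein-free nanodiscs already test whether the discs alone cause leaks.

I would paint it from decane as you propose. Prime the dry rim with a little of the same solution and let it dry before adding buffer, then paint sparingly and wait for the capacitance to level off. I am confident this will give you usable membranes, allowing for the usual few that break.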